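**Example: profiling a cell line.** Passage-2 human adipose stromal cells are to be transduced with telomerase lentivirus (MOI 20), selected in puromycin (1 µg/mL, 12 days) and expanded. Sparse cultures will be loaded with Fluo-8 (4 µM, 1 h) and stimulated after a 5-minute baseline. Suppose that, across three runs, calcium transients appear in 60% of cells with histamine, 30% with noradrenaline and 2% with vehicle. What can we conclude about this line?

I first ask whether the transients are really caused by the agonists. Adipose stromal cells can show spontaneous calcium activity, and adding liquid can stimulate them mechanically. The vehicle control includes both effects, however, and gives only 2%. That background would have to be about fifteen times larger to explain the noradrenaline result and thirty times larger to explain histamine. Sparse plating also limits the spread of signals between neighbours.

Next I wonder whether telomerase expression, puromycin selection and expansion have changed hormone sensitivity. They could have, either by altering signalling or by favouring some subpopulations. That would matter if these percentages were offered as estimates for primary cells. But the question concerns this line, and any such change is part of the phenotype being measured, so even a large shift would leave its description valid.

Finally, I consider what a silent cell means. Fluo-8 could miss small responses, and noradrenaline can act through β-adrenergic receptors and cAMP without producing a clear calcium transient. I therefore wouldn't equate non-response with an absence of receptors. Still, the loading conditions are ordinary and shared between treatments, so poor loading is an unlikely explanation for a twofold difference between agonists.

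I conclude that the line contains cells with functional calcium responses to histamine and to noradrenaline. At the doses tested, about 60% respond to histamine and 30% to noradrenaline, both well above the 2% background, so responsiveness is heterogeneous and histamine recruits about twice as many cells. The figures do not establish whether the same cells respond to both, and extending them to the parental cells would need a direct comparison, but they stand as a profile of this line.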